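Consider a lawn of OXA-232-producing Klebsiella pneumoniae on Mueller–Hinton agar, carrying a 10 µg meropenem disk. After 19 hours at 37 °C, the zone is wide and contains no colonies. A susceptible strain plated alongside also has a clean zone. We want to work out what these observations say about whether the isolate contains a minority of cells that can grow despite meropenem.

What matters is that an OXA-48-like producer has been observed just once, at 19 hours. Suppose a survivor waits for a lag L, doubles every g hours, and becomes visible at N cells. It appears at time

t = L + g × log₂(N).

Taking N as roughly a million gives t ≈ L + 20g. Drug stress can lengthen both terms. With an illustrative five-hour lag and 90-minute doubling time, t is 35 hours. Thus slow survivors and absent survivors look identical overnight, and this result is undetermined.

Separating them requires more time. Record the diameter for susceptibility now, photograph the plate, and reincubate until hour 40. Same-species colonies within the zone mean positive, while continued absence means screen-negative.

Waiting also allows drug decay, so the susceptible strain must wait equally long. Growth within its zone requires a repeat. A meropenem–avibactam zone that stays clear while colonies emerge around meropenem suggests enzyme-dependent growth.

This reasoning does not prove that 40 hours is optimal or that late colonies are more resistant. Test the latter by population analysis profiling.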